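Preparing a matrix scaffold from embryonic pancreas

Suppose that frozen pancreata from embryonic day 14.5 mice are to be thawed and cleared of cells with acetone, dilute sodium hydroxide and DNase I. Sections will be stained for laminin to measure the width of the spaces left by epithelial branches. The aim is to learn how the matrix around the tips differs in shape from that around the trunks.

A few minutes of weak alkali sounds harmless, yet this procedure collapses embryonic mouse pancreas. Matrix proteins remain, but the basement membranes become discontinuous, so the measured widths would reflect processing damage. Immaturity of the matrix is one possible reason.

The essential precaution is to crosslink before extracting. The carbodiimide EDC, which joins carboxyl groups to amines, keeps the architecture visibly close to native and still lets cells be removed. It works on thawed tissue of this age. Rinse with water between the following steps.

1. Agitate the organs in 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature.
2. Extract in acetone for 30 minutes.
3. Transfer to 10 mM NaOH until transparent, about 8 minutes.
4. Digest with 500 U of DNase I for 30 minutes at 37°C.

Expect to lose most sulfated glycosaminoglycans even so. Heavier crosslinking might save more, at the risk of trapping cell-surface proteins. For measurements of branch shape, keep to 5 mM and 5 minutes.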